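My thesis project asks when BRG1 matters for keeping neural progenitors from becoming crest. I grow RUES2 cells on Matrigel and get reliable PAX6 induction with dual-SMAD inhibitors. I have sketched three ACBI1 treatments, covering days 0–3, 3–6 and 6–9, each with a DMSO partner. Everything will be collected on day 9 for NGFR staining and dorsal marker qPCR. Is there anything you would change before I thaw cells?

Yes, move the first dose to the day before induction. All three of your blocks could come back negative even if BRG1 controls this choice. Although ACBI1 works quickly, the shift toward crest depends on depletion being in place before the cells meet the inhibitors.

Make your reference condition 0.5 µM ACBI1 from day −1 through day 9, replaced daily, alongside DMSO. On day 0, test parallel wells for absence of BRG1 and normal OCT4 and NANOG.

Your blocks also change the beginning and end of exposure together, so replace them with two ladders. For the first, start on days 0, 1, 2 and 3 and dose through collection. For the second, start everything on day −1 and rinse out on days 0, 1, 2 and 3, looking for BRG1 to return within 24 hours.

Score crest as NGFR-positive and SOX2/PAX6 double-negative, then pick the shortest exposure matching your reference. Crest will probably need drug until day 2 or 3, and PAX3 and MSX1 only until about day 1. These timings are not established across lines, so trust your own ladders. Finally, because ACBI1 also hits SMARCA2 and PBRM1, confirm with SMARCA4 knockdown started 72 hours before induction.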